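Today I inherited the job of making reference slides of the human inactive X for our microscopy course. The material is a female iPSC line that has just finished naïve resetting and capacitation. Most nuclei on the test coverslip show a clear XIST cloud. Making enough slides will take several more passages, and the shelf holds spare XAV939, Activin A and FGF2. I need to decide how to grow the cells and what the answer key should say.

Those supplements would make XAF, but prolonging Wnt inhibition won't protect the clouds I want to show. XIST can vanish in that medium within two months. I'll freeze a reserve, grow the rest in E8 and fix early, since even E8 cultures eventually erode. The evidence is slim, so I'll compare each batch with today's coverslip.

My key will define an inactive X by overlapping XIST and H3K27me3, and erosion by the disappearance of both. Two XACT spots won't count as erosion by themselves, because XACT can linger after inactivation.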